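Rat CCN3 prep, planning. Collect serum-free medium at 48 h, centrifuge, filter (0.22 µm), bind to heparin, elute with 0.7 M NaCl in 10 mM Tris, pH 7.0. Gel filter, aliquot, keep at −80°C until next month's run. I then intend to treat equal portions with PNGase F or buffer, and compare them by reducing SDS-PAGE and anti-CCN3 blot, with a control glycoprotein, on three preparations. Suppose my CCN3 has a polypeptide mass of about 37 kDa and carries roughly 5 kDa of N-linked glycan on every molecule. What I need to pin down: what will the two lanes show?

Let's draw the molecule first: a 37 kDa polypeptide carrying about 5 kDa of N-linked sugar, so roughly 42 kDa altogether. PNGase F removes whole N-glycans and converts each attachment asparagine to aspartate, a negligible change in mass. Because every molecule is glycosylated, we expect the whole band to move.

Could the enzyme fail to reach its sites? CCN3 is rich in disulfides, so the folded protein might digest incompletely. The usual heating in SDS and DTT, followed by NP-40 to protect the enzyme, deals with that. Mammalian N-glycans are suitable substrates, and gel filtration and dilution should leave the elution salt too low to matter. Our control glycoprotein will confirm that the enzyme works.

Could the protein break down and imitate a shift? CCN3 has a protease-sensitive central hinge, so some clipping during the 48-hour collection is possible. However, that gives roughly half-sized fragments, well below our bands, and they would already be present in the buffer lane. Gel filtration should deplete them, and a month in aliquots at −80°C should cause little further change.

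Finally, PNGase F itself runs near 35 kDa, close to our product. That would be awkward on a stained gel, but the anti-CCN3 antibody should not detect it, and ordinary enzyme amounts are unlikely to distort the band.

So the buffer lane should show a band at about 42 kDa, perhaps somewhat broad because of glycan heterogeneity. The PNGase F lane should show a sharper band at about 37 kDa, with the upper band gone, in all three preparations. Apparent masses may sit a few kilodaltons off because glycans and sequence affect migration, but a downward shift of roughly 5 kDa should be clear on a 10–12% gel.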